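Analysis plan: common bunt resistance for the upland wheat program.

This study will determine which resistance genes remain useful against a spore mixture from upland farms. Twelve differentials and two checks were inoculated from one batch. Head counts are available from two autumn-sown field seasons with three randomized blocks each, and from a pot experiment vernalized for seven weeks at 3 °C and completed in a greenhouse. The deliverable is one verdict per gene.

Verdicts will rest on field counts alone, because sustained chilling followed by greenhouse culture can lift useful genes above the field threshold. Pooling the settings would carry that bias into the decisions.

Incidence will equal 100 × bunted heads / total heads. Genes exceeding 10% in both seasons will be declared overcome. Those staying at or below 10% will be retained, provided the susceptible check reaches 50%. Borderline or conflicting cases will return to the field.

Greenhouse-only failures will be marked unconfirmed. Because this effect is sparsely documented, both settings will be tabulated for each line.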